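A marker that picks out one cell type in one tissue may pick out several elsewhere, because the original survey never met those cells. Two surface molecules, one present and one absent, let you sort glial progenitors from spinal cord. Apply that rule to embryonic rat dorsal forebrain and you collect mostly neurons. The sorter still reports excellent purity, and it takes an unrelated stain to expose them.

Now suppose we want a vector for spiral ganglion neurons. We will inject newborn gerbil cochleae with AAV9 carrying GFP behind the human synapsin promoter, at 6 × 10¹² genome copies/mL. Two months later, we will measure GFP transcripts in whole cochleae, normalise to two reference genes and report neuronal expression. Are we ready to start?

Notice that we call the signal neuronal purely because of the rule that produced it. A selection rule cannot audit itself, since every intruder has already passed it. Our promoter is the sorting rule, and our RNA extract is the collection tube. If sensory cells transcribe the gene, we will give neurons the credit and overrate the vector.

With the related capsid AAV-PHP.S, the synapsin promoter does fail to restrict expression: most inner hair cells are labelled after neonatal injection in gerbils. High local dose may be why. Whether our AAV9 preparation does this is something we must find out.

So add histology first. Thin sections along the modiolus, the central pillar, contain too few hair cells. Cut perpendicular to it, at about 220 µm, and you can see a stretch of the row with the neurons supplying it. Stain hair cells for calretinin and neurons for parvalbumin, take 30 µm confocal stacks, and count GFP-positive cells in each group.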